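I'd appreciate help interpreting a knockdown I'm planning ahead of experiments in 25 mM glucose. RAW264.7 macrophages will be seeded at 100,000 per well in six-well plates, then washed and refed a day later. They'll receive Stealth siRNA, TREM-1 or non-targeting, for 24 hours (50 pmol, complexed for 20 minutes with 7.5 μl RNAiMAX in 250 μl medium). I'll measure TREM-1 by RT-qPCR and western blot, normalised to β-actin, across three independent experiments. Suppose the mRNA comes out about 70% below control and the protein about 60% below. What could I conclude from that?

Your 50 pmol gives roughly 20–25 nM siRNA, assuming about 2 ml per well, which is a reasonable dose. Some will stay in the medium or be trapped in endosomes, where it could activate macrophage RNA sensors and alter TREM-1 expression. However, Stealth chemistry limits this, and your control receives the same lipid and RNA load, so a spurious 70% difference is unlikely.

Once the transcript is cleaved, existing protein must still turn over, so a slightly smaller protein decrease at 24 hours makes sense. TREM-1 can also be shed into the medium, which you discard before lysis. To explain the blot, though, shedding would have to be much greater with the targeting siRNA, and it wouldn't explain the lower mRNA. Detached cells are left behind too, but they take their β-actin with them, so modest losses should barely affect either ratio.

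You could conclude that the siRNA produces a substantial partial knockdown, leaving about 30% of the mRNA and 40% of the cell-associated protein, averaged across the adherent cells. That is a sound basis for your 25 mM glucose experiments, which will show whether the reduction holds over your exposure period and changes the cells' response.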